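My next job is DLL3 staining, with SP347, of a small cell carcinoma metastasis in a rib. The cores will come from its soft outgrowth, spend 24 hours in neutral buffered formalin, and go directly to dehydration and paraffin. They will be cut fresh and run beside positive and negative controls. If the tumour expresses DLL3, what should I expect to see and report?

A failed run could pass for a negative tumour, but the positive control covers that.

A bone lesion makes me think of harsh preparation, which can add staining as well as remove it. With SP347, a day or two in formic/hydrochloric acid weakens true signal and can put false membranous staining on negative cells, for unknown reasons. That requires the tissue to have been in the acid, however. These cores go straight from formalin to routine processing, so their origin in a rib is irrelevant.

I expect granular cytoplasmic staining, perhaps weak and perhaps accompanied by membranous staining. Neither gives grounds for doubt in undecalcified tumour. I'll check the controls, score the cores as usual, and report such staining as positive.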